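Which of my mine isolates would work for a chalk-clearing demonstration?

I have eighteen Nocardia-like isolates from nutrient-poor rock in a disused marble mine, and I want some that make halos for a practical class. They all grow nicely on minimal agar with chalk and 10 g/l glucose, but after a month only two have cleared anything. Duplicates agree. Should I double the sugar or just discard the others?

Take the sugar out before doing either. In cave Streptomyces, glucose can help clearing on dilute nutrient agar yet suppress it on minimal medium, enough to hide most dissolvers. Healthy growth and matching duplicates don't rule that out.

Pour your minimal base with 2 g/l CaCO₃ in two batches, one without sugar as your main screen and one with 5 g/l glucose for strains needing it. Put all eighteen on both for four weeks at 28°C. The evidence comes from another genus, so let those pairs show how yours respond.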